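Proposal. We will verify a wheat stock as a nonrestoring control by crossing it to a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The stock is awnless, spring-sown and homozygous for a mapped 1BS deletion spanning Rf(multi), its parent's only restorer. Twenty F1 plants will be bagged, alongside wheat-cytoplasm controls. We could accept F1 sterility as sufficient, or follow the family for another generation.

Review. This rests a negative verdict on one hybrid, which can mislead when a working gene fails to show itself. With an intact 1BS, an almost sterile F1 can, for unknown reasons, give normally restored backcross plants, so judgement usually has to wait.

However, that error requires an allele to be there to overlook. Your deletion removes the locus, and the tester's rye arm supplies no copy. Backcrossing to a 1RS.1BL maintainer could not put it back, so sterility is expected to persist.

Take the first option. Bag before flowering and count seeds per spikelet. If the F1s are sterile and the wheat-cytoplasm controls fertile, adopt the stock.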